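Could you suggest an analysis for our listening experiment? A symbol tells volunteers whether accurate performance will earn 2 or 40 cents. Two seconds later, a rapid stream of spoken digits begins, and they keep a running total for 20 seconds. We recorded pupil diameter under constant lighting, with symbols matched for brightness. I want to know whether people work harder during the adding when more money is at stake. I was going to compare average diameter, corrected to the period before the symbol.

Your plan suits this question. Average size can mislead when the effort of interest is a brief burst of preparation just before a predictable target. The pupil lags, so little difference has built up when the target arrives, and dilation rate is then the better measure. Your question concerns work that continues for 20 seconds, which gives the pupil ample time to catch up.

1. Remove blink artefacts, interpolate short gaps, and apply the same exclusion rules at both reward levels.
2. Fix an averaging window before comparing conditions. From 3 seconds into the stream until its end is reasonable, because it skips the initial rise.
3. For each trial, subtract the mean diameter in the 500 ms before the symbol from the mean in that window.
4. Average these values by volunteer and reward level, and report the paired difference with its confidence interval.

Compare the accuracy of the totals as well. Larger pupils together with better adding would support an effort interpretation, although excitement about the money could also contribute.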